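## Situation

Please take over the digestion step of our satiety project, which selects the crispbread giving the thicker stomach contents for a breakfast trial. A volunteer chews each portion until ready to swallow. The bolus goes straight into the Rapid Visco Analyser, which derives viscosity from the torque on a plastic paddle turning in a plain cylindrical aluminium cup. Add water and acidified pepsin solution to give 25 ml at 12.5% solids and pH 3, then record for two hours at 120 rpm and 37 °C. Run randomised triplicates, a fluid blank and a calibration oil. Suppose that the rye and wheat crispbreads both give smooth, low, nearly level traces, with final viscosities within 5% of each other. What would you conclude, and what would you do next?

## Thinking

Taken at face value, the traces say that the two crispbreads give equally thin stomach contents. That reading requires the chewed material to disperse and be sheared between paddle and cup, and nothing in the procedure establishes that it does.

True thinning is possible. Salivary amylase attacks starch quickly, and pepsin weakens the protein network. However, the bolus goes straight in, and pH 3 largely stops amylase once acid reaches it. A dispersed sample containing about three grams of cereal solids would probably show some change as particles swell, fibre dissolves and protein breaks down. Nearly level traces from both cereals are suspiciously uneventful. A gross instrument fault would show up with the oil, although poor sensitivity near the blank could still hide a small difference.

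Suppose instead that the bolus stays whole. Chewing produces a cohesive lump bound by saliva, and no step breaks it up. It could lodge on the plastic paddle and rotate with it, since the plain cup has no baffles to catch or tear it. Shear would then fall mainly on the watery liquid beside the wall. Torque would be low, smooth and similar for either bread, whatever was happening inside the lump. Triplicates would agree, and both blank and oil would behave perfectly. A loose lump striking the paddle fits less well, because it should produce spikes, while settled crumbs scraping beneath it would probably add noise.

A bolus riding on the paddle is thus an unconfirmed risk, but it explains the flatness and the agreement together, and seems somewhat likelier than two different breads immediately reaching the same viscosity. The result supports neither equivalence nor a choice of bread.

The next step is to rerun one portion of each, stop after a few minutes and lift the paddle to see where the solids are. If they are clumped or segregated, repeat the comparison with each bolus gently dispersed in the digestion fluid by a fixed procedure before loading. If they are already evenly suspended, accept that this assay finds no useful difference between the crispbreads.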